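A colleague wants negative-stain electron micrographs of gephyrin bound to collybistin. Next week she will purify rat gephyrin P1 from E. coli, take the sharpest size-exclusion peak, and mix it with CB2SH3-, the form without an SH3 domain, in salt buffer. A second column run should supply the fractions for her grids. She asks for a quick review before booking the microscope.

Taking the sharp trimer peak is standard practice, but in lipid-free buffer it gives no detectable complex on the column. She should save the earlier higher oligomers, around 1.2 MDa, which look like aggregate but do assemble. Alternatively, trimers work with Folch brain lipids in dodecyl maltoside micelles, at 1.5 nmol each of lipid and both proteins in 90 µL, with 0.01% detergent in the running buffer. For the most material, she should combine higher oligomers with Folch, then make grids from void fractions holding both proteins, provided neither alone gives a comparable peak.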